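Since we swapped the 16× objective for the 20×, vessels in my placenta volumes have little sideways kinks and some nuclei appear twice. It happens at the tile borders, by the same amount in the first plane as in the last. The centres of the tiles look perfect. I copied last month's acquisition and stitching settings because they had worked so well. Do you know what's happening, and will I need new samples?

The copied settings almost certainly still assume the 16× pixel size, so the stitcher is misplacing the tiles. You probably just need to restitch. At the same zoom, the 20× pixels and field are nominally 80% of their previous width.

- Multiply the old XY pixel size by 0.8 as a first estimate, then measure it with a stage micrometer. Leave the z step unchanged.
- Restitch a 2 × 2 patch of raw tiles using that value and the recorded stage positions, with position refinement enabled. If the kinks and doubles vanish, process the rest.
- If a sideways offset remains, move a bead along one stage axis and check that it follows the image axis. Any slant needs a rotation correction.

Do check the real overlap. With unchanged stage steps, 30% becomes about 12.5%, 20% becomes zero, and anything less leaves gaps. The doubled nuclei are encouraging because they suggest that neighbouring tiles share tissue, but confirm this in the raw images along both axes.

Gaps would require reimaging, and new samples only if the tissue was consumed and you need continuous vessels. Even then, the tile interiors remain usable for density measurements once recalibrated.

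Before your next run, save a separate 20× profile with 10 to 15% overlap, and redo any measurements made with the old scale.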